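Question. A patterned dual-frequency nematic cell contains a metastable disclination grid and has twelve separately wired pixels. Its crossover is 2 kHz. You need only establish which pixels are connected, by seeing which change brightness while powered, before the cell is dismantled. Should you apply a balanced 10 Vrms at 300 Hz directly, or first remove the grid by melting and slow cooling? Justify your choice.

Model answer. Electrolysis is little concern, since the drive is brief and balanced.

Applying low frequency to a grid resembles an unreliable erasing procedure. A trapped structure can outlast forced alignment, probably because an energy barrier protects it, and so the grid can partly reappear at zero field. When lasting erasure is wanted, one first sweeps down through the crossover, where fluctuations break the lines, then holds below it and switches off.

Regrowth may well happen here, but it can only spoil a result that depends on the texture afterwards. Continuity is scored with the power on, and a connected pixel reorients whether or not its lines later return. Take the direct route: apply 10 Vrms at 300 Hz to each pixel in turn, and record which respond between crossed polarizers.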